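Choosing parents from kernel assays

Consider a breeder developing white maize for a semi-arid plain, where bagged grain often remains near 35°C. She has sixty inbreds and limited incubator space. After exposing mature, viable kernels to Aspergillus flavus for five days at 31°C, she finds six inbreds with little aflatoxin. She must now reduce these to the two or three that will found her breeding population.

All six need a second, hotter screen. Resistance belongs to a living kernel and can fail at 35°C, a temperature at which the fungus still produces plenty of aflatoxin. An apparently outstanding inbred may then fare no better than a susceptible one. Retest the finalists and checks in replicate at 31°C and 35°C together, holding everything else constant. Note each inbred's higher mean toxin level, and select those for which it is lowest. If none stays clean, seek new material. Too few lines have been examined to predict which will fail.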